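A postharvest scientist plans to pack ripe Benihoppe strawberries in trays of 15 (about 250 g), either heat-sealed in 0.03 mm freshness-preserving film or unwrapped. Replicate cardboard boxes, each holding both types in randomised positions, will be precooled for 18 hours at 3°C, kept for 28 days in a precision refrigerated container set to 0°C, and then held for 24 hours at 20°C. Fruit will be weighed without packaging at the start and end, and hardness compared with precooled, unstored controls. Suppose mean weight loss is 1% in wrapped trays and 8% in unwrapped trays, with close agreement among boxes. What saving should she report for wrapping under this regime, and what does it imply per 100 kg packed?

Strawberries lose weight mainly by evaporation, which film slows by keeping the surrounding air humid. Could respiration also make the sealed fruit warm enough to distort the comparison? Near 0°C, a 250 g tray produces roughly 0.01 W, and such thin film would retain enough of that to warm it by only a fraction of a degree. That cannot explain an eightfold difference, and extra warmth would tend to increase the wrapped fruit's loss. Any departure of a box from the set temperature is shared by both treatments, since their positions are randomised within it.

The losses can therefore be compared directly. A wrapped tray loses about 2.5 g and an unwrapped tray about 20 g, consistently across boxes. She should report that, over 28 days at a 0°C setting plus 24 hours at 20°C, wrapping reduced weight loss by 7 percentage points, or about 88%. Per 100 kg packed, 99 kg remains instead of 92 kg, a saving of 7 kg.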